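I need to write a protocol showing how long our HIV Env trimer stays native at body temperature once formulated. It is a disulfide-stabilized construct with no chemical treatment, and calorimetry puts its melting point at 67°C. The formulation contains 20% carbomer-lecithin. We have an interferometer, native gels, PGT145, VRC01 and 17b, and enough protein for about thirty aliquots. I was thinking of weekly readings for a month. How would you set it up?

The usual approach is to take buffer stability, allow somewhat faster decay in adjuvant and watch for gradual opening. Here it could leave you with background at every reading after the first. At 37°C, carbomer-lecithin can eliminate detectable binding to a thermostable, unfixed trimer within three days. Apex and CD4-binding-site signals go together, suggesting general degradation, although the mechanism is unknown.

1. Spend your first aliquots on the actual formulation at 0, 2, 6, 12, 24, 48 and 72 hours. Keep a saline control and an adjuvant blank. Read late samples at the lowest practical dilution.

2. Measure all three antibodies. For PGT145 and VRC01 separately, retention is 100 × response at that time / untreated starting response, within the linear range. Normalizing one to the other would conceal their joint decline. Give 17b as a direct response.

3. Put each sample on a native gel and look for smearing or disappearance. A negative 17b result cannot show that trimer remains.

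4. If the loss is too quick, consider saponin complexes, where you can expect about half the binding after a week. Alternatively, treat 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Deplete open forms by antibody affinity and repurify by size exclusion. Titrate the fixative against your antibodies, as it can weaken apex binding.

5. Run fixed and unfixed protein side by side, extending to a week. Fixed trimer should persist, which would also argue against the adjuvant simply interfering with the assay. A melting temperature cannot substitute for this run.

Only a few trimers support these expectations, and dose or construct may change the rate, so let your pilot decide. Fast decay in vitro does not prove that the formulation will immunize poorly.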